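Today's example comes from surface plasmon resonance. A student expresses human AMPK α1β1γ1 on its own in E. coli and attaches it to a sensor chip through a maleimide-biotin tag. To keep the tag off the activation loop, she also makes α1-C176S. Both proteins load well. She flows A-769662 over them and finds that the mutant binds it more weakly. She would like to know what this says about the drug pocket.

You might blame the fold or the tag, but first ask what happened inside the bacteria. Wild-type phosphorylates itself there on β1-Ser108, to roughly 60%, without any Thr172 phosphorylation. C176S comes out with no detectable pSer108. Since that phosphate stabilises the drug pocket, her two surfaces probably differ by more than one side chain.

So she should blot both untreated stocks at equal loading, with CaMKK2-treated wild-type as a positive control. She expects matching total α1 and β1, no pThr172, and pSer108 only in wild-type. The evidence for this pattern is limited, so she needs her own blot. She can confirm that the mutant works by looking for synergistic activation by A-769662 plus AMP in solution.

Now comes the step that matters most. She treats both proteins with CaMKK2 and MgATP until both sites plateau, confirms matching occupancy by mass spectrometry, and prepares fresh surfaces. Only then can she compare affinities. She should also save some untreated mutant, because it gives her a Ser108-unphosphorylated surface without using a phosphatase.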